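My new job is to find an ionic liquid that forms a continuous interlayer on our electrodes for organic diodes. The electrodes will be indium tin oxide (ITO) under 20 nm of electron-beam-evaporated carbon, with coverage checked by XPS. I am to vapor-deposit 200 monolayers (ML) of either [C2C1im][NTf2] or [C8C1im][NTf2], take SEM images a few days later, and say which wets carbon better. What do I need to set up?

Above all, I need to inspect the carbon after dosing, because XPS beforehand can't tell me it stays put. At 200 ML, [C2C1im][NTf2] leaves ITO uncovered, and [C8C1im][NTf2] can develop pinholes holding nanodroplets. That knowledge rests on unquantified SEM images, but I can't assume I'd be ranking wetting on carbon.

I'll start both at 100 ML. Beside each I'll prepare dosed bare ITO and a coated piece handled identically without liquid. At high magnification, I'll search gaps, pinholes and edges for ITO texture and small droplets, confirming suspect spots by AFM step height. Openings in both coated pieces mean I fix the coating or handling. Openings only in the dosed piece mean I lower the dose and image again.

Is this sure to give me intact carbon? No. That dose is only a workable starting point, and SEM can't see beneath the liquid, which matters for a continuous film. I'll rank the liquids only at a shared dose where neither shows coating damage, and I'll leave the edges out.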